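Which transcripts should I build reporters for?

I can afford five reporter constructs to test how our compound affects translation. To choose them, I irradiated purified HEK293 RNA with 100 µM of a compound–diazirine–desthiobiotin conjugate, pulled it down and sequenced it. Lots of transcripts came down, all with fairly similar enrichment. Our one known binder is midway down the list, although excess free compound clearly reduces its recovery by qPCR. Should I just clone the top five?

**Best answer:** Hold off on cloning, because that ranking may mostly reflect background. Desthiobiotin or its linker appears to associate weakly with RNA, and crosslinking traps whatever it touches. Your known binder can compete normally while being hidden among those transcripts.

Remake the probe with a terminal alkyne replacing the tag, and make a matched version lacking your compound. Irradiate first, precipitate, and only then attach desthiobiotin azide by copper-catalysed click chemistry. Expect to lose about half the material. That trade is worthwhile even with scarce RNA.

Try 10–100 µM and pick the dose that best separates your known binder from two unrelated transcripts by RT-qPCR. The ligand-free probe should recover almost nothing, and free compound should leave the unrelated transcripts unchanged. Do this check, as the advice rests on a single bacterial example.

Sequence triplicates against the ligand-free probe, depleting rRNA to improve messenger coverage. Shortlist at log₂ fold change above 0.5 and adjusted p below 0.05. Build reporters for the hits that then show selective competition.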